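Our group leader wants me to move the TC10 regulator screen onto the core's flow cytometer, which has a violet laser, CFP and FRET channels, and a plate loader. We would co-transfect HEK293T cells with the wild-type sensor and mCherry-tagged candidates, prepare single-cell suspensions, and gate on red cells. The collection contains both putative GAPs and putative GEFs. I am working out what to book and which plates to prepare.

Cytometry needs detached cells, and that decides which half of the collection can go through it. Overexpressed TC10 sensor sits near its maximum in attached HEK293T cells but drops to baseline after trypsinization. A working GAP would look like empty vector, however many events I collected. Uniform handling would not bring the signal back, and I cannot assume cold buffer would hold it.

So I will book the widefield microscope for the GAPs.

1. I will seed coated imaging plates with wells for candidates, sensor alone, active and inactive sensor mutants, p50RhoGAP, the unrelated Rap1GAP1, and a sensor-free blank. Single-color controls will reveal spillover.
2. At roughly 48 hours, I will rinse gently, fix in place with 3.7% formaldehyde for 15 minutes, and wash with PBS. Live attached controls will tell me whether fixation preserves the range.
3. I will image several fields per well under PBS, exciting near 433 nm. My ratio R is background-subtracted emission near 527 nm over that near 475 nm.
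4. Before looking at candidates, I will compute (R − R_inactive)/(R_active − R_inactive) for sensor alone against mutants on the same plate. A value near one lets me proceed. A value near zero, or no response to p50RhoGAP, makes negatives meaningless.
5. I will look for decreases from sensor alone across three or more independent transfections, using full-length and catalytic-domain constructs where available.

The GEFs can go to the cytometer. For them I will trypsinize on purpose, confirm the low baseline against trypsinized mutants, and look for an increased FRET/CFP ratio.

The evidence for this drop covers one sensor in one line and does not separate lost adhesion from other trypsin effects. I therefore cannot trust enzyme-free lifting without comparing attached and lifted controls. Hits on either instrument will still need a separate test of direct action.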